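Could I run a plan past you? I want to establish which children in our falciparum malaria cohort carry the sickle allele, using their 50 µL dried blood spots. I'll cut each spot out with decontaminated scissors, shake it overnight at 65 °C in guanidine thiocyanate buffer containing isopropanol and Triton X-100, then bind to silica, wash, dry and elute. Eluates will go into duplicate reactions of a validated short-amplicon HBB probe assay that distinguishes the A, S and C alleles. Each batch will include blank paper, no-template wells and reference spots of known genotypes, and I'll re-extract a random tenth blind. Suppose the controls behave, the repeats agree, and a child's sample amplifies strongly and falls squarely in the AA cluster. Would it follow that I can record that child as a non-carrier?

A false AA call would require the child's S allele to be missing from the reaction or invisible to it, in a way that reference spots and repeat extractions could not reveal.

Random allele loss is one route, since a reaction containing very few genomes can miss one allele. However, 50 µL of blood holds roughly a few hundred thousand white cells, so even modest recovery leaves ample template. Warm guanidine should not destroy one allele selectively, and a short amplicon tolerates fragmentation. Strong amplification and agreeing duplicates also argue against this explanation, and against serious inhibition by haem or residual buffer. Parasite DNA contains no HBB, while co-purified globin RNA is not an effective template in an ordinary DNA assay.

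Transfusion deserves thought in a malaria cohort, because donor blood would be present in every repeat from the same card. It can certainly mislead haemoglobin protein tests, but mature red cells lack nuclei, and donor white cells are normally a small, short-lived minority. Moving a heterozygote squarely into the AA cluster would require donor DNA to overwhelm the child's own, which is very unlikely. Carryover from scissors faces the same numerical obstacle.

A variant beneath a primer on the S chromosome could cause reproducible dropout. Such variants should be rare, however, and nothing suggests that this validated assay is vulnerable to one. Mislabelling at collection would also survive re-extraction, but the plan gives no particular reason to suspect it. Finally, a beta-thalassaemia allele could be read as A, although that would not alter whether the child carries S.

None of these risks is substantial enough to justify a change, so the work should go ahead as planned. With the results described, the child can be recorded as a non-carrier of the sickle allele with high confidence. The remaining risk of error is small, and the record refers to sickle status without implying that every other haemoglobin disorder has been excluded.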